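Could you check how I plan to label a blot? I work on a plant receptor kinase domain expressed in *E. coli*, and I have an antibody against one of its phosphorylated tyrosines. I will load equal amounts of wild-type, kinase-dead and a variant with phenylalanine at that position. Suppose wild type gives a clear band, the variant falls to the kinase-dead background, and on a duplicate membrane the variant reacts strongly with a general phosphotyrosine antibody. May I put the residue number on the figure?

Yes. Trouble arises when a residue is named from wild-type and kinase-dead lanes alone, because the dead enzyme loses every autophosphorylation site together. That pair supports only "tyrosine autophosphorylation". It fails to reveal, for example, that the phospho-HIPK2 (Tyr361) antibody used for DYRK1A Tyr321 still detects bacterially expressed DYRK1A-Y321F.

Your design already includes the deciding lane. With those readings, your phenylalanine variant still carries other phosphotyrosines, and the site antibody ignores them, so a weakened kinase cannot explain the missing band. Show both membranes and label the band with the residue number.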